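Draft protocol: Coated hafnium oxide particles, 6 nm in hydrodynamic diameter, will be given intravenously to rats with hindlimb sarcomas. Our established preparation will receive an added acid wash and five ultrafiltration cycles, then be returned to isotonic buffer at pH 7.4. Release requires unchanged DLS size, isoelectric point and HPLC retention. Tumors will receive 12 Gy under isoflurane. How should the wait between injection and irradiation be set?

Comments: Injecting residual acid might seem the main hazard, but the final neutral buffer deals with that.

Less visible is that a cleanup can also act as a size selection. When a population straddles the kidney's filtration cutoff, trimming its lower end leaves material that is excreted more slowly, though its surface chemistry looks the same. This is the probable reason that some reprocessed ultrasmall particles outlast their parents in blood. Whether hafnium oxide does so in rats needs testing. If it does, the established wait will be too short, and circulating particles could raise the dose to healthy limb tissue.

Unchanged release results cannot show that clearance is unchanged, so set the wait as follows:

1. Compare washed and established particles by Taylor dispersion analysis. A gain of 1–2 nm could escape DLS.
2. Whatever that shows, give each at treatment dose to tumor-bearing rats, allowing at least three per time point.
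3. Measure hafnium in blood, tumor, limb muscle, skin, kidney, liver and spleen at the established wait, 1, 4 and 24 hours and 7 days.
4. Select a time with low blood and normal limb levels and sustained tumor content, adding samples if clearance falls between points.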